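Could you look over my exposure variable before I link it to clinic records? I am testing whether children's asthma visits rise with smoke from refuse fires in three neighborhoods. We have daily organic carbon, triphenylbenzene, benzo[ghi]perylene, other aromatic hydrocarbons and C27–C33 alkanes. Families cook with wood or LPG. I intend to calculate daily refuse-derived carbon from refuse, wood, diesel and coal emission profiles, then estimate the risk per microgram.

Add an LPG profile to your main mass balance first, using natural gas if none is available. Although it has no exclusive tracer and contributes little carbon, its aromatic hydrocarbons can otherwise be assigned to refuse. Triphenylbenzene gets outvoted, so your exposure could run about half again as high and partly track cooking, distorting the risk slope. Expect similar fit statistics either way, and less leftover carbon without gas. Since that magnitude has little validation, repeat both the apportionment and the health regression with only gas removed, and report the difference.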